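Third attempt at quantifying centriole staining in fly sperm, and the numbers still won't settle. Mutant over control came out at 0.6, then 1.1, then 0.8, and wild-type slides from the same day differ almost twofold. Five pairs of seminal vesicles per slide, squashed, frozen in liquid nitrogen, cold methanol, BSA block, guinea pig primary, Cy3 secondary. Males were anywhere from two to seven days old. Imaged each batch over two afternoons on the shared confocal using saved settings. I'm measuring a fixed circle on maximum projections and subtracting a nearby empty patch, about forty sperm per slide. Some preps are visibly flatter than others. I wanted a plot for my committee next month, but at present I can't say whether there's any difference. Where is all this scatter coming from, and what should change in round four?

Before round four, check that the spot is your protein. Most goat and donkey IgG secondaries label the centriolar region of mature fly sperm by themselves, which could mask a real difference. Stain seminal vesicle sperm with your Cy3 secondary alone, under identical conditions. If a spot appears, switch to an anti-guinea pig VHH nanobody or chicken IgY that leaves this control blank. Then check the primary against nonimmune guinea pig IgG.

The scatter itself probably comes mostly from slide preparation, since uneven squashing changes both antibody access and optical depth. With twofold variation between wild-type slides, those three ratios cannot establish or exclude a difference.

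For round four, I would change these things:

- Put both genotypes on every slide, which matters most for scatter. Mark control sperm with protamine-GFP, and check marked against unmarked wild type once.
- Release the sperm into a fixed buffer volume, use one antibody master mix, and measure only isolated sperm.
- Use males aged three to five days, kept away from females.
- Image each batch in one session after warm-up, avoiding saturation. Saved settings don't guarantee the same laser output, so check a fluorescent reference slide.
- Measure blind on sum projections of equal depth, subtracting a surrounding ring. Maximum projections discard signal and inflate background.
- Calculate one ratio per slide, aiming for three slides in each of three independent batches. Forty sperm on one slide are not forty replicates.

Meanwhile, remeasure your existing stacks and compare wild-type values by flatness and afternoon, which should help separate preparation from microscope drift.

If mixed slides still scatter or negative controls still show a spot, use native fluorescence from a tagged protein. For the committee, plot slide ratios by batch with a confidence interval, even if it spans one.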